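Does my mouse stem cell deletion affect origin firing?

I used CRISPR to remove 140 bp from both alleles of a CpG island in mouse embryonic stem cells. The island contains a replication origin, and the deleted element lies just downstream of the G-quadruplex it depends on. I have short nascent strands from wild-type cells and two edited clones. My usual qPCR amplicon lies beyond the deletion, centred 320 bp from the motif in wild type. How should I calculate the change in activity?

Best answer: Design another primer pair first. In your mutants, the usual amplicon is only 180 bp from the motif. Nascent strands are long, but their abundance still peaks near the initiation site, so that move could raise the signal about twofold. You might report a false gain or miss a real loss.

Count from the motif's 3′ end along the G-rich strand. Centre the new amplicon 140 bp further downstream, which restores 320 bp in the mutants, and aim to be within about 20 bp. Compare that reading with the old pair's reading in wild type.

For each pair, divide the nascent strand quantity by the quantity in that line's genomic DNA. Then divide by the equivalent ratio for a strong, unedited origin, and check background about 5 kb away.

The twofold figure has little evidence behind it, so don't use it as a correction. Run both pairs and a few neighbouring ones on every line, and plot against actual distance. Overlapping curves suggest unchanged strength. If the peak shifts or widens, no single amplicon can rank the alleles.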